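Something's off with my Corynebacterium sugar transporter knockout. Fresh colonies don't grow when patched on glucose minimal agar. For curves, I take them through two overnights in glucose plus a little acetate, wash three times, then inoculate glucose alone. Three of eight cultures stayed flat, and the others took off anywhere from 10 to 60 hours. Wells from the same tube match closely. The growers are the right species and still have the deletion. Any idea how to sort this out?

Your growers are most likely suppressor mutants selected during the overnights. Once the acetate runs out, any cell that can use glucose takes over. Mutants arising at different times would explain why tubes differ while wells from one tube agree.

To check, streak several growers, passage single colonies twice without glucose, then retest on glucose alongside wild type and the original knockout. Prompt growth means a heritable change. If the long lag returns, reversible adaptation is more likely. Freeze the growers now, keeping each tube's isolates separate.

If this is a ptsG knockout in C. glutamicum, sequence iolR and the iolT1 promoter first, since derepressing that inositol transporter lets glucose bypass the PTS. An oversized PCR product would suggest an insertion element. If both are clean, or yours is a different system, sequence the genomes of three or four independent growers plus the parent and look for genes hit repeatedly.

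For the next curves, streak the original stock on plates without glucose (standard BHI contains it). Start each tube from a separate fresh colony and use a single overnight, also without glucose, such as minimal medium with 1% acetate. Wash and inoculate at the same OD, around 0.5 to 1 for CGXII, including wild type precultured the same way and an acetate control. I'd expect the knockout to stay flat on glucose, although suppressors can still arise during a long run. Report any late growers individually, because averaging them would hide the real phenotype.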